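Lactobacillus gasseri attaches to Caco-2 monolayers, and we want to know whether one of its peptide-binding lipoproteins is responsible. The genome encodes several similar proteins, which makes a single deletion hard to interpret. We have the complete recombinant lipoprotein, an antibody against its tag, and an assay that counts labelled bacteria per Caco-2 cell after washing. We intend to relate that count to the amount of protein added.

Each counted bacterium is held either by its own adhesins or by added lipoprotein that has bound both it and a Caco-2 cell. Relative to an irrelevant-protein control, the count is therefore R = S + T, where S is surviving native attachment and T is tethered attachment.

Competition lowers S from one toward zero, but T can reach ten or more. Thus R reveals competition reliably only when T is eliminated.

It follows that we must measure protein binding to bacteria and Caco-2 cells separately, using flow cytometry with antibody-only controls. If both bind, we remove the N-terminal region and express the predicted substrate-binding domain. We accept it only when it still binds Caco-2 cells and gives background staining on bacteria.

We then incubate bacteria and cells for an hour with the domain, the complete protein or the control, starting at 0.1–10 µg/ml and increasing until the domain saturates. For the domain, R = S, so percent inhibition is 100 × (1 − R).

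Inhibition by the domain alongside enhancement by the complete protein supports tethering and a role in attachment, although the paralogs may share those sites.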